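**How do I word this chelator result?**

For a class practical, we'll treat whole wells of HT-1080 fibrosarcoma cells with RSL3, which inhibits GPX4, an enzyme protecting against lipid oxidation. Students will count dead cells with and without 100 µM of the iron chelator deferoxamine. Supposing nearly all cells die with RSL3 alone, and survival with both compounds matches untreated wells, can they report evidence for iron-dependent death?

Yes. Deferoxamine misleads when its failure to rescue is taken to exclude iron. In HeLa cells with light-driven GPX4 degradation, 100 µM spares neighbors but not directly triggered cells, which the chelator 2,2′-bipyridyl does protect. That varies by lab, so a failed rescue calls for trying both on your own cells.

In your scenario, every cell receives the trigger and deferoxamine restores normal survival. It is therefore protecting directly triggered cells, leaving no negative result to explain. Keep the practical as designed, and have students report that the rescue supports iron dependence.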